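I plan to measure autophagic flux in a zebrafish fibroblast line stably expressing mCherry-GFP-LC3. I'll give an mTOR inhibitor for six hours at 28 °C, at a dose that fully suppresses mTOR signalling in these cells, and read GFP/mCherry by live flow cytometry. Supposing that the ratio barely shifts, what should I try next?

Most people would ask whether the drug works in fish cells, but your dose already shuts down its target. I would look instead at your reference, which passes through the very process being measured. When a treatment moves the benchmark, the normalised number blends two changes, and can exaggerate an effect or erase it.

Tendon researchers meet this when they express collagen stretch relative to the fibrils' starting spacing. A glycating treatment shortens that spacing, so fibrils seem stretchier even when they finish at the same spacing as controls.

Your benchmark is mCherry, and the error would run towards a missed effect. Lysosomes first quench GFP and then digest mCherry. If both dim together, a working inducer looks idle.

In human cells, mCherry can drop almost as much as GFP by six hours, cancelling real flux. Findings vary among labs, and I can only suspect it in zebrafish, so your next move should be to plot the channels separately over time. Include identically treated cells expressing mCherry-GFP without LC3. Express each median as a fraction of its same-plate vehicle value, then divide the LC3 line's fraction by the control line's. Read corrected GFP loss as autolysosome formation and corrected mCherry loss as degradation. Add wells with bafilomycin A1, which should largely prevent both losses if they are lysosomal.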